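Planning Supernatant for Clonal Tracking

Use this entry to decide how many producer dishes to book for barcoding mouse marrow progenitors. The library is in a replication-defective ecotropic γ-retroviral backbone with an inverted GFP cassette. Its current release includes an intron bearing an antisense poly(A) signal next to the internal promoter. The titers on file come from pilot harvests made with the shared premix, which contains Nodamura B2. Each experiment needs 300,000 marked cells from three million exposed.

Most people would scale up from the filed titers. That builds the booking around a recipe that may waste vector.

1. Remake the pilot without B2. The intron already prevents double-stranded RNA by ending antisense transcription, and under those conditions B2 can cut output.

2. Run the old recipe alongside it in at least three pairs, matching total DNA with empty plasmid. The penalty is thinly documented, so no fixed correction factor can be applied.

3. Titer on the progenitors, because susceptibility varies between cell types. Stay below 20% GFP to limit multiple hits, and take cells seeded × positive fraction ÷ mL added.

4. Resolve poor yields before expanding. Splice sites bracketing the packaging signal can divert splicing. If anyone substituted VSV-G, spliced particles may be returning to the producers and recreating double-stranded RNA.

5. Divide 300,000 by the B2-free titer to estimate the milliliters required. Divide that by harvest volume per dish and round up, allowing for handling losses. Keep the same recipe at full scale so the estimate holds.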